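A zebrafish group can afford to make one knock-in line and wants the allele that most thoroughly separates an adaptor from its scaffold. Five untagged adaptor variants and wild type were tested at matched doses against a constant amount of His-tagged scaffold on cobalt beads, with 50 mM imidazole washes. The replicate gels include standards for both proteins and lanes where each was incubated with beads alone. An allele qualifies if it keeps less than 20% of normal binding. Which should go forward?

**Which number should be compared with the cutoff?**

Use the standards to express the bands in pmol. For each adaptor, take the amount recovered with scaffold minus the amount on beads alone. Divide this by the equivalent wild-type value at that dose, and shortlist variants below 0.20. Scaffold input was constant, so it cancels.

**How could scoring adaptor per recovered scaffold change the choice?**

It could eliminate a good allele. Binding sometimes helps a tagged protein withstand imidazole, and the score is then multiplied by scaffold recovered with wild type over scaffold recovered with the variant. If that factor were three, a variant at 10% would appear as 30% and be rejected. This need not happen with every pair, so chart scaffold recovery separately. Divide by it only if it matches the scaffold-alone lanes across doses, variants and replicates.

**What should precede making the fish?**

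Retest the shortlist with another capture method, such as biotinylated adaptor on streptavidin. Recovery reflects both complex formation and survival through washing, so a borderline allele may cross the cutoff in another format.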